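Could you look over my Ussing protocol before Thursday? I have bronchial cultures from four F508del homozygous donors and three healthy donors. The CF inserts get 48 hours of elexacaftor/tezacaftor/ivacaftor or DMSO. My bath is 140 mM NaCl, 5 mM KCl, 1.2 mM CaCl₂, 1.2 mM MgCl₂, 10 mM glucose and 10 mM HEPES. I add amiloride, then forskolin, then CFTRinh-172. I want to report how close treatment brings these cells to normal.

Put phosphate in both baths first. Your recipe has none, which depresses rescued F508del current but leaves healthy-donor current essentially unchanged, so you would probably underreport the recovery.

Replace 4.9 mM of your KCl with 1.24 mM K₂HPO₄ and 2.4 mM KH₂PO₄. Add calcium from a separate stock, adjust to pH 7.4 at 37°C, and check for cloudiness. Keep the NaCl, since phosphate only helps when apical sodium is present. Run every group in this solution, then express the treated CFTRinh-172-sensitive current as a percentage of the healthy value, with DMSO shown alongside.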